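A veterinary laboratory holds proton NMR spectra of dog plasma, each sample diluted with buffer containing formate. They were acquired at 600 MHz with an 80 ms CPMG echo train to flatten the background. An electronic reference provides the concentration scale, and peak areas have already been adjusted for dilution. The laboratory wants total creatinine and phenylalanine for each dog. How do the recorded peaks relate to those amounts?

Begin with a molecule that binds briefly to albumin. While bound, it tumbles slowly and relaxes quickly.

1. Under fast exchange, the free and bound forms give one line. For bound fraction p, its transverse relaxation rate is R = (1 − p)R_free + pR_bound. Binding therefore adds a rate ΔR = R − R_free.

2. Over an echo train of length T, this leaves exp(−ΔR × T) of the protein-free signal. Plain integration consequently reads low, by up to about a third for phenylalanine.

3. The same added rate increases the full width at half maximum by B = ΔR/π. Each peak thus carries a measure of its own loss.

4. Observed width also includes natural width and field imperfections. Measure the same resolved line in a well-shimmed protein-free standard with matching buffer, temperature and apodization. Formate does not bind, so its change in width isolates shimming. For each dog and metabolite, in Hz:

   B = (metabolite width in sample − in standard) − (formate width in sample − in standard).

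5. Steps 2 and 3 give a recovery factor of exp(πBT), which is nearly linear for small B. This idealized model explains the link, but predicts less loss than the empirical calibration. For 600 MHz and 80 ms, use the calibrated line:

   Total = Visible × (0.9984 + 0.567 × B).

6. Suppose creatinine is 0.70 Hz wider than its standard and formate is 0.30 Hz wider. Then B is 0.40 Hz, and a visible 80 µM becomes 98 µM. A further T₂ correction would count the loss twice.

The argument fails under slow exchange, or when a peak vanishes or cannot be resolved, and it leaves incomplete T₁ recovery uncorrected. Because the coefficients come from one spectrometer, verify the estimates against methanol extracts of comparable dog plasma.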